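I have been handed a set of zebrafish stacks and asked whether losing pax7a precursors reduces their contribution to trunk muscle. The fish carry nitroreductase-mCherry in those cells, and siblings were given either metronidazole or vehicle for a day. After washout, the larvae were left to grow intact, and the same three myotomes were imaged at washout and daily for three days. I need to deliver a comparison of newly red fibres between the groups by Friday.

My first thought is whether a new red fibre can be trusted to mean fusion. It cannot always be trusted when ablation is followed by wounding. Injured fibres can then turn red within hours and later fade, probably because they admit mCherry spilled by dying precursors. I would have to remove such fibres from a lineage count.

That effect needs injury as well as ablation, though, and these larvae grew intact. Ablation alone does not reproduce it. I can therefore read newly labelled fibres as precursor contribution in the usual way.

First, I will have the filenames coded and confirm that the acquisition settings match across groups and days. I will then align each larva's stacks using the myotome boundaries.

Next, I will mark every fibre that is already red at washout. Those fibres reflect earlier labelling, so they form my baseline. I will go through the later stacks in 3D with one detection threshold, counting each additional red fibre once, on the day it appears.

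I also want to know how well the treatment worked. I will count intact red mononucleate precursors in both groups, leaving out debris-filled phagocytes, which still turn up after ablation in an unwounded animal. If an independent precursor reporter is available, I will compare against it, because cells that the transgene misses could survive without being red.

Finally, I will sum the new fibres over the three myotomes to get one value per larva. After decoding the files, I will compare treated and vehicle larvae and give the difference with a confidence interval.

A lower count in treated fish will support reduced contribution from the labelled population during growth. Any new red fibres in those fish stay in the count, and I have no reason to request another imaging series before Friday.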